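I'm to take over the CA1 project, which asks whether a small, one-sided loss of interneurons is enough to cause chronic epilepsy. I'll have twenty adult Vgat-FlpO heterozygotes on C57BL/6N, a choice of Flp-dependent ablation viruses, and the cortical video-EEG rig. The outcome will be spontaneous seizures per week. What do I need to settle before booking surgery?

I should record a week of EEG before killing any cells, and leave ten of the carrier littermates unablated after identical surgery. If ours is an affected colony, about half these mice will seize after injection and implantation anyway. With only post-lesion recordings, I could easily credit that to my small lesion.

That settles the virus. One that starts killing as soon as it expresses leaves me no baseline, so I need one with a separate trigger.

I'll allow fourteen days for healing, record continuously for seven, and then trigger. The rig stays on through treatment and another four weeks. I have no comparison showing this is the best schedule, but it will reveal existing epilepsy. I'll tally each week separately so an early flurry can't pass for chronic disease.

Could I drop the controls if the baselines look clean? No, because infrequent or deep seizures could escape me.

If nobody seizes at baseline and only lesioned mice go on to persistent seizures, I'll write that the lesion caused epilepsy. If some already seize, I'll compare the groups' changes from baseline and write, at most, that it made their epilepsy worse.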